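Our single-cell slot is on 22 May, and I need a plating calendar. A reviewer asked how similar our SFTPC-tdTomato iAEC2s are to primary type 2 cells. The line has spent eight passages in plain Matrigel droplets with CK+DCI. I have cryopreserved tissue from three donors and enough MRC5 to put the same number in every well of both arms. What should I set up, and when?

Save the MRC5 for the donor cells, and use two plating dates. A week with these fibroblasts is enough for iAEC2s to lose SFTPC and for a subset to become KRT17-positive transitional cells. You would be showing the reviewer a gap that your setup had widened.

On 1 May, seed each 24-well insert with 5,000 sorted primary AEC2s and 50,000 MRC5 in 100 µL of 1:1 Matrigel and medium. Do not passage them.

On 15 May, plate the faster-growing iAEC2s feeder-free, both in droplets at 400 cells/µL and in inserts at 10,000 cells each. Replace CK+DCI on alternate days. These dates should give comparable confluence, but confirm them with a growth pilot.

On 22 May, harvest everything and isolate uncultured AEC2s from all three donors, because culture itself reduces maturation. Collect live cells, using EPCAM to exclude feeders. Record tdTomato, expecting over 95% positivity, but do not gate on it, as that conceals drift.

Give the reviewer Pearson correlations over about 3,000 variable genes, and acknowledge the unequal feeders and culture times.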